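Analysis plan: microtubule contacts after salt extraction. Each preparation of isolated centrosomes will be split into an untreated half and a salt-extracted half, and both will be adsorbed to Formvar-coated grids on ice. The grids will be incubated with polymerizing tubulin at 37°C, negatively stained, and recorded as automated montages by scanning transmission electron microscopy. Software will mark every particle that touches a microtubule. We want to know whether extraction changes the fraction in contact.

All grids will be blocked twice, first on ice and then at 37°C, before they meet tubulin. Film blocked only in the cold can still hold microtubules when warm, and the software would count their chance overlaps with centrosomes as binding. Warming may expose unblocked sites, which prewarming in plain buffer would leave uncovered.

1. Adsorb the sample on ice for 10–15 minutes.
2. Block on ice for 10 minutes in 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with 1:100 protease inhibitor cocktail.
3. Follow with 3 minutes on ice in 5% bovine serum albumin in that saline.
4. Rinse in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
5. **Block for 15 minutes at 37°C in 10% goat serum with 1:100 inhibitors**, then rinse briefly.
6. Float on cold tubulin rich in microtubule-associated proteins (2 mg/mL, with 1 mM GTP and 5% glycerol), and move to a humid 37°C chamber for about 5 minutes.
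7. Fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

Evidence for step 5 is mainly qualitative and comes from one assay system, so validation will precede scoring. We will count microtubules in random fields of sample-free grids given no block, the cold block, or both blocks. Unblocked grids must confirm polymerization, and twice-blocked grids must be nearly bare. If the latter are not, we will lengthen the warm block and retest.

The outcome is the number of particles touching microtubules divided by the number counted, compared with the same fraction for identically blocked latex beads of similar size. Tubulin-only images will set a size cutoff, provisionally 200 nm, to exclude mesh-like particles. Centrosomes given GTP alone will be inspected for damage. Contact above background will be reported as association, since it cannot separate capture from nucleation.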